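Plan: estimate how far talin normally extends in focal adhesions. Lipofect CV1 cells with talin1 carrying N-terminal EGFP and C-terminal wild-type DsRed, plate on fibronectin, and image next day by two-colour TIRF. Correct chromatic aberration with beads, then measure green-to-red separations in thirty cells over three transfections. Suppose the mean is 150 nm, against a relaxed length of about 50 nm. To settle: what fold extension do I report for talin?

Dividing 150 by 50 gives three, but that assumes each green and red pair marks the ends of one normally behaving talin. Having a tag at each end could in principle disturb integrin binding by the head, or actin binding and dimerisation at the tail. Talin generally tolerates terminal monomeric fluorescent proteins with flexible linkers, though, so their bulk alone is unlikely to change the answer much.

Wild-type DsRed does more than add bulk, because it is an obligate tetramer. It will tie four tagged talin tails together, and talin's own C-terminal dimerisation can link these into larger clusters. Low expression won't solve this, since tetramer formation is integral to the fluorescent protein. A red spot will therefore mark a shared hub with several green heads, potentially attached to different integrins. The measured separation could run from that hub to the average position of several heads, while the crosslinking itself changes actin attachment and the load on each molecule. This affects essentially the whole red population, and the bias could go either way. Recruitment to adhesions would not show that the mechanics are normal.

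DsRed also matures slowly, over roughly a day or more, and produces some green-emitting species. Next-day imaging will thus give incomplete red labelling and some green signal at the tail, which could shorten apparent separations or confuse pairing. Bead correction fixes neither problem.

I would report no fold extension for native talin from this construct. The 150 nm describes an artificially oligomerised fusion, even if the native value turns out to be similar. Replace DsRed with monomeric mCherry or mScarlet, confirm that the fusion rescues adhesion in talin-depleted cells, and express it sparsely enough to select spots that bleach in one step in each colour. Then divide that separation by 50 nm, describing it as extension projected onto the imaging plane.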